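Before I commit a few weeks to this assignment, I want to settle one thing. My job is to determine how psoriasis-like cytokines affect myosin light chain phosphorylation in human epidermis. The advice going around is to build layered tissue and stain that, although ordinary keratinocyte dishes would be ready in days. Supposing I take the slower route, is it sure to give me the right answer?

For the direction of phosphorylation in reconstructed epidermis, yes, I can rely on it. At 24 hours these cytokines lower myosin light chain (MLC) phosphorylation in that tissue, matching the weakened staining in psoriatic skin. In monolayers they raise it, even on soft gels, so the quick route would give me the opposite answer.

The cause is unsettled. Weakened junctions might fail to anchor force in tissue while monolayers pull on focal adhesions, or the cytokines might undo the differentiation that builds junctional phospho-MLC. Direct measurement works either way. The decrease is established by immunostaining in N/TERT epidermis and is untested in tissue made from primary cells, so I'll use N/TERT. Staining is only a proxy for force, so my claim will concern phosphorylation.

I need about two weeks plus sectioning.

1. I'll seed 250,000 cells per insert in 0.5 mL growth medium, change to 3D barrier medium after three days, airlift 24 hours later, and culture for 10 days.
2. I'll apply IL-17A, IL-1α, oncostatin M, TNFα and IL-22, each at 10 ng/mL, for 24 hours, leaving matched inserts untreated.
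3. After overnight fixation in 4% formaldehyde, I'll cut 5 μm paraffin sections and retrieve antigen in 10 mM citrate, pH 6.0, at 95°C for 30 minutes.
4. I'll stain for mono- and diphosphorylated MLC and quantify background-subtracted intensity per field.
5. I'll score the YAP nucleus-to-cytoplasm ratio separately and examine junction proteins in parallel cultures at 48 hours.

That last step cannot replace the fourth. Junction disruption and nuclear YAP occur in both models, and they occur in monolayers even while myosin is inhibited.

I expect diphosphorylated MLC to outline the cells in controls and fade with treatment. I'll seed the inserts this week and base my answer on those sections.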